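Normal heart-injury markers in a sick mouse might suggest that a toxic dose spared its heart. Yet those markers can peak while the animal looks well and be back to normal when illness begins days later, probably because leakage has subsided and the blood clears them rapidly.

Gene regulation offers a second case. A transcript that needs new protein for full induction can be suppressed at first by cycloheximide, then catch up, probably through stress signalling and loss of repressors. Measured late, it seems independent of protein synthesis. In each case, later events wipe out an early difference.

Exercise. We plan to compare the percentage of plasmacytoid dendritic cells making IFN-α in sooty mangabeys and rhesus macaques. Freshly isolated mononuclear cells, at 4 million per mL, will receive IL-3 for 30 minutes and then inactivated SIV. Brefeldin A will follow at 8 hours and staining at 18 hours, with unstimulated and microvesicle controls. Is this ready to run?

Solution. The assay records nothing from the first stretch of a triggered response, so an event confined to that stretch can leave no trace. The virus corresponds to the toxic dose, and secretion to marker clearance. As with the transcript, the difference from control shrinks with time. Responders will be undercounted most in whichever species stops first, and equal treatment of the tubes will not make the comparison fair.

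The analogies cannot identify that species, but it is known to be the mangabey. Both species induce IFN-α strongly within 2 hours, and macaques sustain it longer. A late block can therefore make mangabeys look unresponsive, although the size of the loss is poorly established.

Here it is the block that must move, while the harvest can stay. Add brefeldin A at 10 µg/mL 2 hours after the virus in both species, and stain at 18 hours.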